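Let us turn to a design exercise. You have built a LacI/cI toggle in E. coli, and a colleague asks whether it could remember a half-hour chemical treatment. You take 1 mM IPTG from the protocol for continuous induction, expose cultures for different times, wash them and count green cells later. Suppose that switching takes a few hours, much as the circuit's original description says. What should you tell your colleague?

That concentration came from a protocol for continuous induction. It was chosen to work eventually, and nobody has asked whether it works quickly. Agreement with the original description at the same dose cannot show that you have reached an intrinsic limit. Around five times more inducer can sometimes bring hours down to about half an hour, probably by disabling the repressor sooner and more fully. The evidence is narrow, so test your own circuit.

Draw a grid. Put 1, 2.5, 5 and 10 mM down the side, and 15, 30 and 60 minutes across the top, plus your proven long exposure. Wash twice, allow several doublings, and count cells brighter than uninduced ones. Make sure that a pulsed strain without feedback goes dark. Keep raising the dose until it stops helping or hurts growth, and do not expect every cell to switch.

Then give your colleague four numbers: duration, concentration, fraction switched and time since washout. And ask how strong their treatment will be, because speed at 10 mM is no help with a faint signal.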